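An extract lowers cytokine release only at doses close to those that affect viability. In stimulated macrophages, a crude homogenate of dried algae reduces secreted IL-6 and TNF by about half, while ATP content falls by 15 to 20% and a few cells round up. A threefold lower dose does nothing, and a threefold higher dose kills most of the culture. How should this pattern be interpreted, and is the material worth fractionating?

The likeliest explanation is early toxicity, and I would not fractionate on this evidence. With no effect at one dose and widespread death at nine times that dose, the active concentration sits on the shoulder of a steep killing curve. Stressed macrophages can lose cytokine production well before ATP, so a 50% fall against a 15 to 20% fall does not establish selectivity. Free fatty acids, lysolipids and chlorophyll breakdown products are plausible culprits.

Two alternatives deserve a check. Washable material on the dried algae, possibly growth medium salts, could be responsible, even with freshwater species. Measure the osmolality and pH of the dosed medium and correct them if needed, but normal readings do not exclude this. Gently wash some powder twice in isotonic medium before homogenising, since dissolved residues cannot be spun out of a lysate. Compare washed extract, unwashed extract and the saved washes at equal biomass equivalents, as washing may also remove active compounds. A real inhibitor could also be masked by a separate toxin, which is the case that would justify fractionation.

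To distinguish these, run about eight doses in 1.4-fold steps across the window (going higher if the washed extract is better tolerated), in three independent experiments. Collect supernatants at 4 to 6 hours and at your usual endpoint, measuring cytokines, LDH release, ATP and cell counts. Include dexamethasone as a positive control and a titration of an unrelated toxicant, such as digitonin. Plot cytokine release against viability: if the extract follows the toxicant, suppression is probably nonspecific. Also spike cytokine standards into medium containing extract, since algal proteases or binding components can lower ELISA readings.

A useful extra test is to wash out the extract and examine the cells a day later, because a modest ATP loss may be the beginning of delayed death. Handle the plates in dim light, as chlorophyll derivatives are phototoxic.

If the material is plentiful or the result remains ambiguous, allow it one ethyl acetate and water partition, testing both dried fractions at equal biomass equivalents. I would continue only if the washed extract or a fraction halves cytokine release with viability above 90%, ideally at a tenth or less of the dose that kills half the cells. If activity and toxicity stay together, move on.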